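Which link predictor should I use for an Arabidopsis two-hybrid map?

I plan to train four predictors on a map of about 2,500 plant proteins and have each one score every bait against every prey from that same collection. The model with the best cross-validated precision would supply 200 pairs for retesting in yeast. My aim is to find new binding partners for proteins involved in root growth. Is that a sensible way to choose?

Best answer: First count how many of each model's top 200 are a protein paired with itself. In a human two-hybrid map, a predictor can score among the best while proposing almost nothing else, probably because self-pairs there are positive about forty times as often as other pairs. Many also confirm, so retesting does not correct the problem. Most network-based predictors tend to ignore self-pairs, but the human case is a reason to check your plant models.

Work out your own base rates too. With N proteins, S self-interactions and E other interactions, compare S/N with E/[N(N−1)/2].

If every list has few self-pairs, your precision figures need little correction. If they are common, remove them and the training pairs from all candidates, and drop self-interactions from the held-out positives. Then take a fresh top 200 and recompute precision and the area under the precision-recall curve. Score the self-pairs separately.

Choose the model that leads on pairs of different proteins, and retest from that ranking alongside known positive and random reference pairs.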